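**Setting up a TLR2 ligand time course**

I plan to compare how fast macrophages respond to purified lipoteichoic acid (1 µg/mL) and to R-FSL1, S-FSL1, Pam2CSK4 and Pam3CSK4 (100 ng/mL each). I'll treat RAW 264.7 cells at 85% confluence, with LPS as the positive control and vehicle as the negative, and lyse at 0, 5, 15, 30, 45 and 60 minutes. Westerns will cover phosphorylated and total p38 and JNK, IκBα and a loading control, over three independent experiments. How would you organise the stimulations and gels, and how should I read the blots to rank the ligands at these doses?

Five ligands and two controls at six times give 42 lysates per experiment, so comparisons must span gels. Transfer and exposure differences will not necessarily cancel in a phospho-to-total ratio, because the two signals come from different antibodies. These differences could distort amplitude severalfold, but a common scaling factor does not shift the timing of a curve. Keeping each time course on one membrane, within the linear detection range, largely removes the problem.

Handling also differs between early and late samples. A medium change or cooling can activate p38 and JNK, and a two-minute delay matters at five minutes. Small additions of prewarmed ligand and a matched vehicle time course should keep this well below a true response.

Equal masses are not equal molarities, but the lipopeptides are all roughly 60 to 80 nM, a spread unlikely to move a response by a sampling interval. Lipoteichoic acid differs in dose and its activity depends on the preparation, which limits claims about intrinsic potency but not a comparison of these treatments as dosed.

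The plan therefore supports the intended ranking. Seed wells together, stagger additions so that they finish in a manageable sequence, and lyse promptly on ice with phosphatase and protease inhibitors. Run two complete time courses per 15-well gel, with a ladder and a shared pooled stimulated lysate, rotating pairings between experiments. Normalise phosphorylated kinases to their totals and IκBα to the loading control. Rank by the earliest clear rise above vehicle and earliest IκBα loss, supported by time to peak or trough, and report amplitude separately. Expect most activity at roughly 15 to 30 minutes. Returning IκBα at 45 to 60 minutes indicates resynthesis, so it should not be read as weak stimulation. Ligands that consistently respond within the same interval should be reported as tied.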